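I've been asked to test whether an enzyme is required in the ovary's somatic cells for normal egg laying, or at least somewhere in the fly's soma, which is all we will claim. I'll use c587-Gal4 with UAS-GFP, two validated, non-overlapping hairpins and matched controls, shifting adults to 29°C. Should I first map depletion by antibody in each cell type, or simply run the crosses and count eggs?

Off-target silencing is the obvious worry, but agreement between two unrelated hairpins would make it unlikely.

What gives me pause is having only a reporter to show where the driver acts, since visible signal can demand more activity than silencing does. That is probably why c587 depletes protein in GFP-negative cap cells, even after rearing at 18°C. It would mislead me if I had to name the responsible cell type.

But cap cells are somatic too, and germ cells are spared. My cap cells may well lose the enzyme, and a drop in laying would support exactly the same claim. I'll run the crosses and count eggs without the map.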